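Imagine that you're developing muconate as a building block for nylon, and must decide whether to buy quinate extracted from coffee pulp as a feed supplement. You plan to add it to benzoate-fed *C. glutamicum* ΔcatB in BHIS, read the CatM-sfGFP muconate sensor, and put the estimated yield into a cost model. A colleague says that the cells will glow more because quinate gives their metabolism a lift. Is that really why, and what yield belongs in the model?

Your colleague is right to expect brighter cells. A mere 0.1 mM quinate increases the response to benzoate, though the strain has no known way to turn quinate into muconate. But a metabolic benefit is only one possible explanation. Regulatory crosstalk is another, and neither has been demonstrated. We do know that the effect requires qsuB, whose enzyme connects the shikimate and β-ketoadipate pathways.

Now think about your budget. If you convert that glow with a benzoate-only calibration, you may be counting product that isn't there.

So set up four conditions in replicate: unsupplemented, benzoate, quinate, and both. Use a benzoate dose that neither slows growth nor saturates the sensor. Take the fluorescence with both minus that with quinate, and divide by benzoate minus unsupplemented. Any excess over 1, beyond scatter, is the enhancement. If you want a screening strain free of it, delete qsuB.

For the purchase, measure muconate by HPLC with and without the supplement. Put those yields in the model, and buy the quinate only if the measured gain pays for it.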